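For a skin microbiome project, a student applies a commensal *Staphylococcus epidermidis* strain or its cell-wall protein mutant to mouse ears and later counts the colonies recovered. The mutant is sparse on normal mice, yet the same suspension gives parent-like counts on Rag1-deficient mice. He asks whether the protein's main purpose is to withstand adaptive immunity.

Skin supports only so many bacteria. Model the burden as B = Kx/(K + x), where K is capacity and x is dose times colonizing ability. If a permissive host makes x much larger than K for both strains, their burden ratio approaches one. At small x, B approaches x, exposing their ratio of abilities. Equal counts at one dose thus cannot establish immune evasion.

To check this untested model, he should compare both strains on Rag1-deficient ears at the original dose and successive tenfold dilutions. Repeatable separation, with the parent still establishing reliably, reveals a role independent of adaptive immunity.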